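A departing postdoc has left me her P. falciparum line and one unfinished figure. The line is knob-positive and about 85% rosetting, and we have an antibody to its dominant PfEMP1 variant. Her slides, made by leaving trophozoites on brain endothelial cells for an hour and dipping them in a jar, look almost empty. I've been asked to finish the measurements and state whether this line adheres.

I can't call it a nonbinder yet. Her trophozoites were wrapped in red cells, which probably kept them off the endothelium, and dipping could have removed any that attached. Could I strip the rosettes? They return immediately after shearing, and magnetic purification swaps them for aggregates of infected cells. Heparin can inhibit adhesion too, and washing it away would probably bring the clumps back. Better to let rings land first and express PfEMP1 where they lie.

At least 48 hours ahead, I'll seed eight-well slides coated with fibronectin, to get above 70% confluence. I'll rescore rosetting in the cycle before the assay, as rings don't rosette, and proceed only at 60% or more.

On the day, I'll dilute synchronized, unpurified rings to 5% parasitemia and 1% hematocrit in endothelial medium lacking heparin, then load 500 µL per well. They get a night at 37°C in 5% CO₂. Trial smears will tell me whether growth is normal and when pigmented trophozoites appear.

Next comes the step I could easily ruin, since the bonds are feeble. I'll lift off the chambers and leave the slide inverted on little supports in warm RPMI without bicarbonate, pH 7.2, for 30 minutes while unbound cells sink away. An hour in 2% glutaraldehyde and Giemsa staining follow. I shouldn't expect intact rosettes after fixation.

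Occasional endothelial cells may carry 10–20 parasites, so I'll pick at least ten field positions before looking and add more if the estimate wanders. My result is summed bound infected cells over summed mm².

I need adherent and nonadherent nonrosetting lines, each started at both stages and washed alike. Our antibody will reveal whether a nonrosetting minority is doing the binding.

Other groups have had uneven success, so I'll run her timing alongside mine. A difference wouldn't prove shielding, because duration and medium also change, nor would it establish sequestration in patients.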